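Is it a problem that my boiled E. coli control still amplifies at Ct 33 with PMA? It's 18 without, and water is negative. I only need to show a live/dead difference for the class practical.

No, that's a very good result. A shift of 15 cycles means roughly a 30,000-fold drop in signal, assuming good PCR efficiency. PMA rarely silences a dense killed suspension completely, because a little DNA escapes modification, so a late Ct is normal.

The one thing to confirm, if you haven't already, is that live cells barely shift with PMA. For the practical, I'd give each group four tubes from the same starting suspension, plus a water control:

1. Live cells without PMA should come up around Ct 18.
2. Live cells with PMA should be within a cycle or two of that, because intact membranes exclude the dye.
3. Boiled cells without PMA should also be around 18, showing that ordinary PCR can't tell live from dead.
4. Boiled cells with PMA should be much later. Student results will vary, but even a shift of seven cycles is about 99% suppression.

Use a fresh log-phase culture, since old cultures contain dead cells that will shift the live sample, and keep your current dye and light settings. Save the DNA from a successful trial as a backup for any group whose prep fails, and tell the students to expect a late curve in the fourth tube so they don't mistake it for survivors.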